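Dear colleague,

Ten percent serum brings about 500 μM glucose into a medium labelled glucose-free. That is enough for malaria parasites to release their male gametes normally, so adding sugar seems to do nothing, although they depend on it. Any ingredient can look unimportant when the control gets it by another route.

I mention this because of your project.

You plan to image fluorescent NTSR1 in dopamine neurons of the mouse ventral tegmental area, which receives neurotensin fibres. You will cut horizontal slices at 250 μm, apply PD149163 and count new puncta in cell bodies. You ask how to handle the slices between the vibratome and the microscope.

Your control also has another route to the stimulus, with those fibres as its serum. Cutting probably releases their peptide, drawing receptors inside before your first picture. You would count extra puncta at baseline and underrate the agonist.

Serum can be diluted, but fibres are built into the slice, so block the receptor reversibly. Recover for 30 minutes at 33 °C and hold at room temperature, with 1 μM SR48692 throughout holding and, reasonably, from the start. Move each slice into drug-free ACSF only when you image it. Take a baseline stack, then give 10 μM PD149163. Don't let fear of carryover deter you: at this dose, expect clear internalization within 15–30 minutes.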